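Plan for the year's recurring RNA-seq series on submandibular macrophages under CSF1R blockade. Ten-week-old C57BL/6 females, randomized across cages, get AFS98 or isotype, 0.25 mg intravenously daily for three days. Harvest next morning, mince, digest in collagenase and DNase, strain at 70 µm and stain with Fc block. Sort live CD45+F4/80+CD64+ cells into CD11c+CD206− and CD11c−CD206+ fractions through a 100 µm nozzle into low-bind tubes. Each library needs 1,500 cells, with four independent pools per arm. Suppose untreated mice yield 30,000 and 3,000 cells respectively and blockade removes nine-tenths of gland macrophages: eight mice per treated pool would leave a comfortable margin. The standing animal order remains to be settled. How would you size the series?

Taking the numbers at face value, eight treated mice give 24,000 CD11c+ cells and 2,400 CD206+ cells, so the smaller fraction sets the pool size, with a 1.6-fold margin. Sorting losses could erode that, but I read your figures as recovered yields. Antibody occupancy of CSF1R should not hide cells either, since you are not gating on CD115.

What does a nine-tenths reduction actually measure, though? About 91 percent of these macrophages are CD11c+, so the total mostly reports what happens to them. If every CD206+ cell vanished and 11 percent of the CD11c+ cells survived, you would still see exactly 90 percent depletion. The overall figure therefore tells me almost nothing about the fraction that limits your libraries.

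Equal sensitivity is not a safe assumption. CD206+ resident macrophages are often strongly dependent on CSF1R, and those near vessels may be especially exposed to intravenous antibody, though results for this subset in the gland differ between labs, from relative sparing to marked loss. Survivors could also lower CD206 and leave the gate. Eight mice suffice only if at least 6.25 percent of that population remains recoverable. As rough illustrations, 95 percent depletion requires ten mice per pool, 98 percent requires twenty-five, and 99 percent requires fifty, all without any margin. The isotype arm has no comparable shortage.

Before fixing the standing order, I would run one pilot pool of eight treated mice alongside a few isotype controls, using the exact dosing and sort, and count each fraction separately. I would then size treated pools to deliver roughly 2,500 CD206+ cells at the measured yield, treating that fraction as a depletion result only if the animal numbers prove unreasonable. I am confident that the stated margin is unproven, and I think a shortfall is a substantial risk, though I cannot predict its size.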